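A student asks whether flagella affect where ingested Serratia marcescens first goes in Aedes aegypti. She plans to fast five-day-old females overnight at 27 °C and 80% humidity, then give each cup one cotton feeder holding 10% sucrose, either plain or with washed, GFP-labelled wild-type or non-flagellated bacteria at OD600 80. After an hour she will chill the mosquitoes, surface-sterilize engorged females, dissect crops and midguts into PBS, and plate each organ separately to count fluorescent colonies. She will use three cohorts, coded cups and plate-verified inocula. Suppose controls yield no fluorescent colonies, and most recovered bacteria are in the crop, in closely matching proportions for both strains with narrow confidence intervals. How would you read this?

Sugar meals are normally diverted to the crop by the mosquito's own pumping and valves, so I would expect suspended bacteria to travel there with the fluid. What I need to consider is whether the method could make two differently behaving strains look alike.

Equal optical densities need not mean equal live doses, and females might drink more of one suspension. However, the inocula are plate-verified, and the crop's share is calculated within each mosquito, so modest intake differences should matter little. A strain that plates less efficiently would lose counts from both organs, leaving its proportions intact.

Unequal recovery between organs would not drop out so neatly. The midgut might kill bacteria faster, or flagellated cells might cling to its wall and plate as clumps. That could shift the exact crop percentage, but there is only an hour for losses to build, and hiding a real routing difference would require a strain-specific bias of just the right size and direction. I find that unlikely. Leakage during dissection would mostly drain the fragile crop, working against the observed pattern, while surface sterilization and the blank controls make external or resident bacteria poor explanations.

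I also wonder whether washing and crowding at OD600 80 leave the wild type swimming poorly. That would matter for later migration or colonization, but swimming at roughly tens of micrometres per second could hardly compete with the flow of swallowing anyway.

I would go ahead as planned and read the result as showing that both strains go mainly to the crop, with any flagellar effect confined to the small range the intervals allow. I am fairly confident of that for live bacteria in the first hour of this dense sugar meal. The remaining risk lies in extending it to blood meals or later persistence.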